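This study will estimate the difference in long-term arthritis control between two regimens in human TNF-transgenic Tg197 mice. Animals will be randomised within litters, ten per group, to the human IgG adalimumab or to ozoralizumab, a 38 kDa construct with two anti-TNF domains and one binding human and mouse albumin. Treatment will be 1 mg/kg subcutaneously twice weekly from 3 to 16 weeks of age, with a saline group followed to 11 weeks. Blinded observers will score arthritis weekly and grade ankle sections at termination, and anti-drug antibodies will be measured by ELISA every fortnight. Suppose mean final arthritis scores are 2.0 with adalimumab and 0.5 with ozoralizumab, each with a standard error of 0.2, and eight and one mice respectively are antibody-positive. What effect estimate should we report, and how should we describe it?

The direct reading is that ozoralizumab controls arthritis better, with a mean final score 1.5 points below that of adalimumab. Treating the groups as independent, the standard error of the difference is about 0.28, giving a 95% confidence interval of roughly 0.9 to 2.1 points. The final analysis will include litter as a blocking factor. Anti-drug antibodies were detected in 80% of adalimumab mice and 10% of ozoralizumab mice, which we will report as a secondary outcome. The saline group establishes disease progression only to 11 weeks and does not enter this contrast.

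Equal doses by mass need not give equal exposure. Ozoralizumab supplies roughly four times as many molecules per milligram, and the drugs may be absorbed and cleared differently, with albumin binding prolonging one and antibodies possibly accelerating removal of the other. This would undermine a claim about potency or intrinsic immunogenicity at matched exposure. Our question, however, concerns two specified regimens. Absorption, clearance and antibody formation all follow from the randomised treatment, so they are part of the effect being estimated and do not confound it. Antibody-mediated loss of adalimumab activity is a plausible contributor, although these counts do not establish the mechanism.

The direct reading holds. We will report that, at 1 mg/kg twice weekly in Tg197 mice, the ozoralizumab regimen gave better arthritis control at 16 weeks, by 1.5 points (95% confidence interval about 0.9 to 2.1), with fewer antibody-positive animals.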